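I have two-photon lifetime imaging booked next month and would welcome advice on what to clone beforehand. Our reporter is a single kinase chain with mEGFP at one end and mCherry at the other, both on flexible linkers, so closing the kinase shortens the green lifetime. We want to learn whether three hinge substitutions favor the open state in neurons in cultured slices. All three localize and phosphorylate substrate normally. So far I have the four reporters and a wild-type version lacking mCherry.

Clone a version lacking mCherry for each of the three hinge mutants. Without these, a longer green lifetime could mean either that the kinase has opened or that the donor decays more slowly in that mutant anyway. A substitution remote from the fluorophore can bring a baseline change that rivals the whole FRET signal, and normal localization and activity do not exclude it. Evidence on such changes is too sparse to predict which mutants will have one.

In each imaging session, record all eight constructs in the same neuronal compartment, at similar depth and with the same settings. Look at the four green-only constructs first. Should one stand apart by more than the replicates vary, verify it and take an emission spectrum. If the spectrum has moved, reassess crosstalk, detection corrections and the Förster radius.

Next, compute E = 1 − τ(full reporter)/τ(green-only construct with the same hinge), using amplitude-weighted lifetimes. A mutant whose E is below the wild-type value is consistent with opening. If both of its lifetimes rise in proportion, transfer has not changed.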